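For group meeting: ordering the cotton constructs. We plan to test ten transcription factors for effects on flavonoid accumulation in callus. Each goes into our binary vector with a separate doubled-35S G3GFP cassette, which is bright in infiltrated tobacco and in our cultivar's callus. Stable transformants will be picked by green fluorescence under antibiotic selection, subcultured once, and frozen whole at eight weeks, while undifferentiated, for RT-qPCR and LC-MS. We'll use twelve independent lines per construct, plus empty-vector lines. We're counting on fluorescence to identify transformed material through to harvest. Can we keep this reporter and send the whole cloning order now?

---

The reporter has to stay visible for eight weeks in undifferentiated callus, and you already know it is bright in that tissue and cultivar. Chlorophyll masking and expression changes during regeneration would concern me in shoots or leaves, but you harvest before either exists. A doubled 35S promoter can be silenced, though with antibiotic selection and only one subculture I'd expect that to cost an occasional line at most.

The experiment itself could change the optics, since a successful factor may increase pigments or other phenolics. Anthocyanins absorb green light, and browned callus can autofluoresce, so could you end up discarding your best producers? Most colorless flavonoids absorb mainly in the ultraviolet, away from blue GFP excitation, and pigment heavy enough to hide a bright reporter should be obvious in white light. You are also using fluorescence only to identify transformants, so moderate dimming matters little.

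Then there is what the cassette might do to your measurements. Its enhancers can raise expression from a neighboring promoter, but you aren't testing tissue specificity, and RT-qPCR can show the expression each factor actually reaches. GFP production and antibiotic stress might shift phenolic metabolism, but the empty-vector lines share both. The GFP chromophore is covalently part of the protein, so it should not turn up among the flavonoids in a solvent extract. Freezing callus whole may include some untransformed cells and dilute an effect, but selection limits that, and twelve independent lines give reasonable protection against both mosaicism and insertion effects.

None of these looks large enough to justify a redesign, and your own callus result makes me confident about the reporter over this period. Keep G3GFP and send the whole cloning order.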